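A hasty reader of a skin scraping sees no whole mites, eggs or droppings and writes "no evidence of scabies". But the blade chops mites up, and hatched eggs leave broken shells, which get dismissed as debris. A search tuned to intact objects can return a false blank when the evidence comes in pieces.

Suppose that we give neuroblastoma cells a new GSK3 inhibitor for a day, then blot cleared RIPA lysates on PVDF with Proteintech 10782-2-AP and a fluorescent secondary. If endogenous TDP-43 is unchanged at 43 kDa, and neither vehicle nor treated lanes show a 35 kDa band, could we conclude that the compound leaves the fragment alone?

We too would be judging pieces with a tool proven on the whole, and such tools can overlook them. The antibody is our slide reader, and two blank lanes could conceal a large decrease, so the conclusion wouldn't hold.

This polyclonal can miss the basal fragment although its immunogen overlaps it. Unlike the reader's error, this failure is unexplained, and the remedy is to try another detector. Experience varies between labs, so verify it here:

1. Repeat the blot with Abcam ab57105, at 1:1,000 overnight at 4°C, beside the polyclonal.
2. Overexpose the view to locate the fragment, and confirm that the vehicle signal could fall by over half and still be measured.
3. Using unsaturated data for each band, compare treatments by both fragment/loading control and fragment/full-length.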